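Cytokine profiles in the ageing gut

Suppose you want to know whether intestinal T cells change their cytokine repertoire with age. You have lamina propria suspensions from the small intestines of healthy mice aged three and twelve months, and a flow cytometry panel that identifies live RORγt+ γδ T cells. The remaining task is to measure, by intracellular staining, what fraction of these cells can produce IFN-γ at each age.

These cells retain their IL-23 receptor after acquiring Tbet, and they show almost no IFN-γ with PMA/ionomycin unless primed. Give them mouse IL-23 (40 ng/mL) for 3 hours at 37°C without a transport inhibitor. Then add PMA (50 ng/mL), ionomycin (750 ng/mL) and monensin (GolgiStop, 1 µL/mL) for 3.5 hours. Count IFN-γ+ cells with and without IL-17A, subtracting the monensin-only percentage. IL-12, the customary inducer, reveals fewer producers, mainly because it elicits fewer cells making both cytokines. Evidence for that gap is limited, so check it in paired wells at each age.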